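An allergen analyst would naturally assume that an assay recovering most of the egg from a heavily spiked cookie does equally well on traces. It may recover only half that share, for reasons unknown, even with beautifully agreeing replicates. A correction measured in one range makes another range look deceptively similar, and contaminated food gets cleared.

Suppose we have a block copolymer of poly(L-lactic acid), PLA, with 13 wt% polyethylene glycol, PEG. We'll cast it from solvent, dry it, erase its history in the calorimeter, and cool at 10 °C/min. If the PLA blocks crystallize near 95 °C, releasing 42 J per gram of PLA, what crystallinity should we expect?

Notice that our interpretive rule was built without one of these ingredients, so it can only tell us how the simpler material would behave. Plain PLA is our heavily spiked cookie. It forms α′ below 100 °C, implying a divisor of 81 J/g and 52% crystallinity. Should the crystals be α, at 106 J/g, we would have only 40%.

I suspect the lower figure, because PEG blended into PLA can yield α below 100 °C. But tethered PEG might act differently. And don't let an exotherm before melting persuade you: in blends, it can reflect minor α′ that creeps in during reheating. Run diffraction on the cooled copolymer, repeat it while warming, and assign the forms separately. Use 106 J/g only if the first pattern shows α.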